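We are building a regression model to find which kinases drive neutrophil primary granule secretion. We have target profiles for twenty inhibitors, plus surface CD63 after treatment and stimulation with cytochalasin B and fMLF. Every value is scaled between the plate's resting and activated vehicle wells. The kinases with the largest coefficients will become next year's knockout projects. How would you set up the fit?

Start by replacing the response variable, because its errors may follow the very targets you are modeling. CD63 traffics on more than primary granules. Blocking one pathway can leave something like half the staining despite stopping myeloperoxidase (MPO) secretion, while blocking another reduces both together. Regression would turn that difference into misleading coefficients. Too little is known about the discrepancy to adjust your existing numbers.

1. Rerun each inhibitor with and without stimulation, keeping exposure times equal. Kinase disruption may lower resting CD63, although brief dosing may do so less than deletion.
2. Collect cell-free supernatants cold for MPO ELISA, and stain the pellets for CD63 and viability. Remove compounds that kill cells, since leakage mimics secretion.
3. Define Δ as stimulated minus unstimulated under the same treatment. Score each readout as 100 × (1 − Δinhibitor/Δvehicle) within each experiment.
4. Fit the target profiles to MPO scores averaged over at least three independent experiments.

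Fit CD63 separately for comparison. Where the models favor different kinases, follow MPO, and ideally confirm with released elastase before committing to knockouts.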